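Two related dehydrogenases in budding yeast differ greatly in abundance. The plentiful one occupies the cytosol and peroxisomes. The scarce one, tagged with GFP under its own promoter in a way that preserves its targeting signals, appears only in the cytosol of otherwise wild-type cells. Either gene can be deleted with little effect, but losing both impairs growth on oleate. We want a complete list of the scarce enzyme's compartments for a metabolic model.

Most people would first lengthen the exposure and accept empty peroxisomes as the answer. To see why that falls short, consider how the image arises.

Signal in a compartment is roughly S = k × E × f, where k is detection sensitivity, E is the total amount of fusion and f is the fraction residing there. We list the compartment only if S stands out from background. Raising k also brightens autofluorescence and the surrounding cytosol, so a small pool can remain invisible.

Moreover, E and f describe the protein in a particular cell, and they need not stay constant across genotypes. An abundant, redundant paralog can keep a pool undetectable despite carrying no tag itself. Every wild-type image shares that condition. The most informative change is therefore to remove the paralog while keeping the promoter. Raising E provides a separate test. The steps follow from this.

1. Verify a healthy single deletion of the paralog, avoiding the impaired double mutant.
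2. Grow and image the native-promoter fusion in that strain and wild type side by side. This is the central comparison.
3. Image a strong-promoter fusion in wild type as well.
4. Use tagged paralog as a peroxisomal positive control. Set thresholds from cells of each genotype carrying only a peroxisome marker.
5. Match settings, expose for peroxisomes and assess overlap in single sections. Record the fraction of positive cells per culture.
6. Measure the scarce enzyme's transcript in both strains, since compensatory induction could raise E.

Peroxisomal signal in both the deletion and the overexpressor supports targeting. Overexpression alone might cause mistargeting. State the conditions behind each location, since mutant images cannot give the wild-type value of f.

The formula is only bookkeeping. The mechanism is unknown, and the evidence is qualitative and comes from one plant paralog pair, so check your conclusion against proteomics of wild-type peroxisomes.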